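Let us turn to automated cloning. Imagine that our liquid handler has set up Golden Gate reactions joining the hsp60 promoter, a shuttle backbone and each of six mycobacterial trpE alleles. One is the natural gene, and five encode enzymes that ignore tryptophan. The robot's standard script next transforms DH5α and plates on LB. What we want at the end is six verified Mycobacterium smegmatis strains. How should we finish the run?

Stop the script before it transforms those five variants. However you join the DNA, E. coli reads hsp60, and you may recover only the natural gene. Toxicity is the likely reason, though it remains unproven. You might expect LB, or leaving out the enzyme's partner subunit, to protect the cells, but you can rely on neither.

Instead, desalt those assemblies and electroporate them into M. smegmatis itself. Find positives by PCR across a cloning junction, then amplify and sequence the promoter and complete insert from those colonies. Spare DH5α just a drop of each, to see whether it rejects your alleles.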